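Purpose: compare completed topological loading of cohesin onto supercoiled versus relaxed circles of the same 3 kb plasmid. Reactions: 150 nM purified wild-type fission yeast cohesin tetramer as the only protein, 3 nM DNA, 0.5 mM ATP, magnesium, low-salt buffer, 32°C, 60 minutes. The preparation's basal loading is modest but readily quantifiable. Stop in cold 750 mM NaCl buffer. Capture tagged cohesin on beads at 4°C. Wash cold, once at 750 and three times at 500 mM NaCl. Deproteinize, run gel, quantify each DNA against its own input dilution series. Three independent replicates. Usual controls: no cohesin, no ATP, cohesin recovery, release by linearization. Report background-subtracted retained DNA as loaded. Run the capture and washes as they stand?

The quantity sought is DNA enclosed by cohesin at 60 minutes, so the work-up must neither add to that pool nor lose it unequally between substrates.

At the stop, free plasmid, ATP and cohesin are still together, and loading could in principle continue during capture. However, 750 mM NaCl suppresses the electrostatic DNA binding needed for entry, and cold slows the ATPase cycle. A reaction that is modest after an hour at 32°C in low salt should add very little.

Enclosed DNA could next escape through an open gate or a break. No Pds5–Wapl is present to drive unloading, and cold also slows intrinsic ATP-dependent release. A nick leaves a circle trapped, and no nuclease or topoisomerase has been added to cut or interconvert the substrates. Loss of whole complexes from the beads would appear in cohesin recovery.

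Conversely, DNA might stay without being enclosed. This matters because cohesin may bind supercoiled DNA more tightly, and linearization removes supercoiling as well as circularity. However, sticking to beads is measured without cohesin, and ATP-independent binding is measured without ATP. What remains is an ATP-dependent intermediate that grips DNA before entry is complete. Such a grip relies on electrostatic contacts, has no loader to stabilize it here, and would have to survive the stop, capture and four washes at 500–750 mM NaCl. It is expected to dissociate, whereas an enclosed circle stays even when those contacts break.

Finally, deproteinization frees the retained DNA for the gel. Supercoiled and relaxed circles migrate and stain differently, but reading each against its own input series corrects for this.

None of these steps is expected to distort the comparison. Run the capture and washes as they stand, and report background-subtracted retained DNA as loaded.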